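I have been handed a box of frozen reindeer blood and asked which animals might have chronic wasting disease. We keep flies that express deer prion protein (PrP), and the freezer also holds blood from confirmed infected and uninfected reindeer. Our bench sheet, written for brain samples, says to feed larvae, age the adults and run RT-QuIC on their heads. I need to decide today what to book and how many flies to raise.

I cannot borrow that endpoint. Brain makes these flies seed, but infected blood can leave their heads negative while they lose climbing ability and die early. So I need repeated climbing tests and death counts, plus non-PrP flies with the same driver to expose ordinary toxicity. I will include both reference bloods, matched for handling, and fit each vial's climbing against age. Significantly steeper decline than with uninfected blood, confined to PrP flies, is my presumptive positive, whatever fly RT-QuIC says. The evidence is thin, so I will confirm positives in reindeer material.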